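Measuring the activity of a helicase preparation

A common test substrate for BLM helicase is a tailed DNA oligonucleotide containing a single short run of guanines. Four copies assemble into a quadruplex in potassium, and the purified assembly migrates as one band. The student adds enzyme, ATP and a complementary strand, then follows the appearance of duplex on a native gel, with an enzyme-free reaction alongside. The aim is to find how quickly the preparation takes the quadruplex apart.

Product is ambiguous when intramolecular and intermolecular quadruplexes coexist, since either can supply the same duplex. A strand with one short guanine run, however, cannot fold into a quadruplex by itself. The four-stranded assembly is the only starting species, and it is also the intended target. Duplex formation therefore reports the reaction of interest. For each lane, divide the duplex signal by the sum of duplex and remaining quadruplex. Plot this fraction against time, compare it with the enzyme-free reaction, and fit an exponential rise to obtain an apparent rate.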